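In wild-type mouse fetal ovaries, the germ-cell bridge marker TEX14 labels only about half of the rings marked by the cell-division protein RacGAP at embryonic day 12.5 (E12.5), but about 90% at E14.5. RacGAP rings per germ cell do not rise over this period. Counting only TEX14, or requiring both markers, therefore halves the early count. The resulting increase is easily read as growing connectivity, although it disappears when you count RacGAP.

**What are the rings without TEX14?**

They may be young bridges that gain TEX14 later, which fits its patchy early staining. They could instead be midbodies, the short-lived links between dividing cells, which disappear as mitosis stops. The rise in TEX14 counts would reflect maturation in the first case, but could be a real gain in lasting connections in the second. Call them "RacGAP-only rings" rather than immature bridges.

**How should I count?**

Co-stain RacGAP, TEX14 and the germ-cell marker VASA. Image with 0.5 µm z-steps, and count RacGAP-positive rings, TEX14-positive rings and germ cells separately in three optical sections 10 µm apart. Include only rings between germ cells, and score partial TEX14 labeling consistently. Report both ring counts per germ cell, along with the share of RacGAP rings carrying TEX14.

This is useful under either explanation. The method has not been compared with a direct measure of connectivity, so do not assume that RacGAP is more accurate.

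**Does marker choice affect my comparison?**

Before comparing other ages or genotypes with TEX14 alone, co-stain a few ovaries per group using identical settings. Include wild-type E12.5 and E14.5 controls, expecting shares near half and 90%. If either is far off, check staining and staging first, because weak RacGAP staining can hide the problem. If your groups' shares are low or unequal, report both counts. If they are high and similar, TEX14 is adequate for comparing ring numbers. This check cannot identify what RacGAP-only rings are.

**How far does this hold?**

The pattern is established in fixed C57BL/6 ovaries at E12.5 and E14.5, and may differ with other ages, strains, tissues or antibodies. Both markers can miss connections. Many Tex14-null germ cells remain joined despite having few rings, and wild-type bridges detach around E17.5, leaving wider openings. In those settings, use membrane staining or electron microscopy.

**When is TEX14 alone enough?**

Use it alone to count bridges in wild-type E14.5 ovaries or to study TEX14 rings themselves. When your comparison includes E12.5, report both markers, and do not infer a change in connectivity from either count alone.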